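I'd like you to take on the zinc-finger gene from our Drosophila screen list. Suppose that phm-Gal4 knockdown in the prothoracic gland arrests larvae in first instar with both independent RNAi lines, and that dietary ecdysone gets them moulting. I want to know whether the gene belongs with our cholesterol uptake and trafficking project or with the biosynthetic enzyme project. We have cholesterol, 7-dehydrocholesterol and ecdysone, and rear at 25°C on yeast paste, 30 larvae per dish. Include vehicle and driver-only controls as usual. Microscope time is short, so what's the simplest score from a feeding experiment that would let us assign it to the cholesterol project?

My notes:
Ecdysone rescue puts the defect in hormone supply, and two independent RNAi lines make an off-target effect unlikely. What remains is where supply fails. Extra dietary cholesterol can overcome poor uptake or trafficking, whereas a block at Neverland should need 7-dehydrocholesterol, and a later block should respond only to ecdysone. Rescue by 7-dehydrocholesterol alone would therefore not earn the gene a place in the cholesterol project.

Could cholesterol rescue an enzyme defect simply by pushing more substrate through a partial knockdown? It is possible, but first-instar arrest with both lines suggests a severe block, and more substrate is unlikely to carry a badly depleted enzyme through successive moults. That argues for a demanding endpoint, and it is enough reassurance for choosing a project.

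Could supplemented paste just be better food? Yeast supplies mostly ergosterol, so cholesterol does change the sterol diet, but driver-only larvae develop on that paste, and the vehicle dishes cover the solvent. Better nutrition might keep arrested larvae alive or let them grow larger without moulting, so survival and size would be poor scores. It would not by itself turn a hormone-deficient first instar into a puparium.

Do I need to stage mouth hooks, then? That would catch a rescue lasting only one moult, but such a weak response would be ambiguous anyway. Puparia are visible by eye, stay put, and show that hormone production was restored over days. Their absence would be less informative, since a severe trafficking defect might resist feeding, but I am being asked what would justify a positive assignment.

I'll score the fraction of each dish's 30 knockdown larvae that pupariate on cholesterol versus vehicle, counting until numbers stop rising, with the other compounds and driver controls alongside. Substantial pupariation on cholesterol in both lines, with essentially none on vehicle, sends the gene to the cholesterol project. I'm reasonably sure of that as a working assignment, and it needs no microscope time for staging.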